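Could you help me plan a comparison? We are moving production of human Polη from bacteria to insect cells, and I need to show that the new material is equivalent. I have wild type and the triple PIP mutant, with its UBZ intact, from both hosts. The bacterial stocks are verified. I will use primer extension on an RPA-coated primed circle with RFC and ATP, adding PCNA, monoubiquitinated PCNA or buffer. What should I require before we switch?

Require the insect-cell mutant to be inhibited by both clamps. You might expect it to ignore PCNA and regain a little activity through ubiquitin, but that specification would fail a clean preparation and could pass a contaminated one. RFC puts a ring at the primer end that apparently gets in the way of Polη lacking PIP boxes. Its UBZ cannot produce stimulation unless one of those boxes is present.

Here is how I would proceed.

1. Run all four proteins with your three additions, using shared reagents. Begin at 1 nM enzyme, 1.3 nM DNA, 360 nM RPA, 10 nM RFC and 20 nM clamp trimer, in 50 mM NaCl and 10 mM magnesium chloride with ATP and dNTPs. Incubate for 10 minutes at 30°C.
2. Check that the buffer lanes are comfortably above background and unsaturated. You need room to see a loss.
3. Pick one product length and quantify the share of primers that passed it in every lane.
4. Compare catalytic activity between hosts using the buffer lanes alone. A weak clamp lane is not evidence of a damaged mutant.
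5. Divide each clamp value by that protein's buffer value. Wild type should exceed one with PCNA and rise further with ubiquitinated PCNA, confirming that loading works.
6. Approve the new mutant if its basal activity matches the bacterial stock and both ratios are below one.
7. If its three lanes look alike, investigate loading and saturation. If a clamp stimulates it, look for swapped tubes or a copurifying host polymerase.
8. Repeat without RFC. A decrease that depends on loading should go away.

The obstruction is an inference, and the pattern rests on limited qualitative evidence. Use repeated runs of your verified bacterial stocks to define the acceptable range, and keep the circular template and protein ratios fixed, since changing either may alter the inhibition.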